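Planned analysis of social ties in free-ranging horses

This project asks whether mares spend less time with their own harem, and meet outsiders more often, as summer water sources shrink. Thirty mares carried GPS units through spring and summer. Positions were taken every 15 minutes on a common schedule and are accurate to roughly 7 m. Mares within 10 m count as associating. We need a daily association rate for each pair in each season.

Brief encounters will be estimated from individual continuous-time movement models, evaluated at the same minutes for all mares. A quarter-hour containing any close minute will contribute one association.

This procedure could itself mimic harems loosening. It uncovers meetings between outsiders, but nothing holds independently fitted companions together. Smoothing may nudge them beyond 10 m, and correlated predictions may keep them there throughout the quarter-hour. Their rate can end up below the raw one.

Before testing seasons, we will therefore subtract the raw daily rate from the modelled rate for each pair. Appearances, disappearances, increases and decreases will be summarised by season, separately for harem-mates and outsiders. Where fixes show association, we will examine the fitted separation and how far each mare was moved.

Harem results will show both rates wherever associations were erased. A seasonal decline found only in modelled rates will not be accepted as social change.

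Sensitivity runs will use 5 m, 15 m and different fits. Since reliability for cohesive herds is unproven, subsampled simulations of jointly moving mares will quantify missed and spurious associations.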